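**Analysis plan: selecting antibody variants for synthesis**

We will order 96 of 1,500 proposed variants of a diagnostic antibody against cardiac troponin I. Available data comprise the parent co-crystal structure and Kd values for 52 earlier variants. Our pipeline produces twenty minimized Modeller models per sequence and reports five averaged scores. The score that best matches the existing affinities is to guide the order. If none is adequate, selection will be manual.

Every structure in this pipeline comes from one builder, so each score's apparent quality also reflects Modeller. Errors shared across models can survive minimization, repair and averaging, and could make us discard our best guide to the order.

We will therefore also build twenty Rosetta models of the parent and each measured variant, using identical template and minimization. All ten builder–score pairs will be correlated with RT ln Kd and compared by bootstrapping variants, without presuming a winner. The leading pair, once confirmed on reserved variants, will build and score all 1,500 candidates, from which we will choose 96 diverse high scorers.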